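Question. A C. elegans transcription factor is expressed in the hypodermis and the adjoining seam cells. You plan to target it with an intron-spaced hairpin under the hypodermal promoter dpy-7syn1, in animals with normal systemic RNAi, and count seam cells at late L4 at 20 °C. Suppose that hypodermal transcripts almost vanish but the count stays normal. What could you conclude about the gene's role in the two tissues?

Model answer. A negative result usually raises fears of an inactive hairpin, but the loss of hypodermal transcripts would dispose of those. The real difficulty is that the treatment originates in one compartment while the conclusion would cover two. A route between compartments doesn't guarantee that an effective dose travels along it, so a neighbour may look normal simply because it went untreated.

Here the hypodermis is the source and the seam is the presumed recipient. Assuming spread could greatly overstate seam knockdown, and a gene that the seam needs would be declared dispensable. The result would show only that seam number tolerates strong hypodermal depletion.

For unknown reasons, a hairpin of this design can silence hypodermal GFP strongly without visibly dimming seam GFP, even with RNAi transport intact. The evidence is qualitative, and other laboratories see spread from other tissues, so test it. Express a dpy-7syn1 GFP hairpin with reporters in both tissues, and image carriers at exposures set on non-carrier siblings. To learn whether the seam needs the gene, express the hairpin there directly, using the first intron of srf-3 fused to a minimal pes-10 promoter.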